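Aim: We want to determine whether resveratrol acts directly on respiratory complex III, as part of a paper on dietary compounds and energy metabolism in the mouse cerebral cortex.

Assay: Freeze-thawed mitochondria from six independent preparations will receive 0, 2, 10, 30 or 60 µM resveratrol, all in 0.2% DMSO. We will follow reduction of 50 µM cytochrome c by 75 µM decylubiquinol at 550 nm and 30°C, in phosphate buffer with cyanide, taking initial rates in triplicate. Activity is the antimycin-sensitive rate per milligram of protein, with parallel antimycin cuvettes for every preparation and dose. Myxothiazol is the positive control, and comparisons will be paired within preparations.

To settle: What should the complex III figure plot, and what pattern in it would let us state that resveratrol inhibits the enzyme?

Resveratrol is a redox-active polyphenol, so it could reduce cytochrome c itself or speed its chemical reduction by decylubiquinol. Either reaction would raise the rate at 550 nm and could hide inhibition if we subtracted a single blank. We have matched blanks at every dose, but would a smaller difference necessarily mean a slower enzyme? It can shrink because the total falls or because the blank rises. The side reaction shares cytochrome c and possibly quinol with complex III, so it may contribute more when the enzyme is blocked. We would then subtract too much, and the error could grow with dose and repeat in all six preparations, just as real inhibition would.

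We need to see which rate moved. We should plot total, antimycin-insensitive and antimycin-sensitive rates side by side in nanomoles per minute per milligram, showing paired changes from vehicle with confidence intervals and including the myxothiazol control.

A dose-dependent fall in the total, with a steady insensitive rate, would let us state that resveratrol inhibits the enzyme. If the total holds while the insensitive rate climbs, we should report probable nonspecific electron transfer and make no inhibition claim. Because a side reaction could also conceal real inhibition, any rise in background calls for an independent readout such as oxygen consumption.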